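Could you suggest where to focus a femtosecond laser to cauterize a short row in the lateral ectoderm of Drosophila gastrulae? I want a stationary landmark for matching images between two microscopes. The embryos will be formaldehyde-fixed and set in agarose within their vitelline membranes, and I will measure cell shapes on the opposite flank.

Distortion around the burn needn't concern you, since you will measure on the other side.

Whenever a treated spot must stay put, I ask what could drag it away. Even gentle flow, for instance, can detach membrane bulges from antibiotic-treated bacteria. In living embryos, the force comes from invaginating mesoderm. Rows burned against the vitelline membrane withstand it, while rows 2–5 μm below the tissue surface resist, detach and travel ventrally.

Your embryos are fixed, so nothing is pulling, and the landmark needs no bond to the membrane. Simply focus in the apical cytoplasm, wherever the cells are clearest. Use the lowest exposure that leaves a mark visible on both microscopes, and align your images to it.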